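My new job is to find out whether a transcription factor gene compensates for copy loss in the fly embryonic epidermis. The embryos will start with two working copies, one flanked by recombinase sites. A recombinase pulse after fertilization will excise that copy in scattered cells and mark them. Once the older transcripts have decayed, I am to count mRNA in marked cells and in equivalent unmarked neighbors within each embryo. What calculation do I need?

I would want crosses in both directions if the embryos inherited a deficiency. With snail, getting a multigene deficiency from the mother makes compensation look stronger than getting it from the father. Here, though, the copy disappears after fertilization. Both groups of cells have the same mother, and neither inherited a deficiency, so there is nothing to reverse.

I'll divide the marked-cell mean by the unmarked-cell mean within each embryo, call that R, and report the recovered fraction, 2R − 1, with embryos as my replicates.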